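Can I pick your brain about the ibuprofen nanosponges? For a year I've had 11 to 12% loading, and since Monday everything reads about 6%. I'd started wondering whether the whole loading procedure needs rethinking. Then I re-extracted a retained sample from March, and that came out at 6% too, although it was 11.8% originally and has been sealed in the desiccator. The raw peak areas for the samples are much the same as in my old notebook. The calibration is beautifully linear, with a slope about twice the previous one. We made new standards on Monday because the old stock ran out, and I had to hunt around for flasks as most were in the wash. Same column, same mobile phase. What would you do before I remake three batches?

I'd remake the standards and leave the batches alone. Monday's standards are almost certainly twice as concentrated as their labels say. Your sample areas haven't changed, so dividing by a doubled slope turns 11.8% into 5.9%, which is just what the March sample gave. Good linearity doesn't help here, because an error in the stock carries through every dilution in proportion.

Given the hunt for glassware, my first suspect is a flask of half the intended volume, such as 25 mL instead of 50 mL, used for the stock or an intermediate dilution. Next would be a wrong pipette volume or weighing, followed by incorrect concentrations in the spreadsheet or processing method. Look at the flask if it still holds the stock, check the balance record, and compare the raw areas of Monday's standards with the old ones. Doubled areas point to the preparation, whereas unchanged areas point to the numbers entered. Also confirm that standards and samples had the same injection volume.

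To settle it, make two stocks from separate weighings, for example 25 mg in 25 mL of your usual solvent, reading the volume on each flask. Dilute each to a mid-range standard and inject them alongside Monday's equivalent and a March extract. The fresh pair should agree within about 2% in area per unit concentration, and Monday's should give about twice their response. Then run a full fresh curve and check that March returns to about 11.8%.

If both fresh stocks instead agree with Monday's, check the old stock's preparation record and test another lot of ibuprofen, since the historical calibration would then be in question. That is less likely, particularly if several stocks gave the old slope.

Once the error is confirmed, you can recalculate this week's results from the existing areas and record why. In future, compare each new stock with the outgoing one before it runs out, and keep the March material as a routine control.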